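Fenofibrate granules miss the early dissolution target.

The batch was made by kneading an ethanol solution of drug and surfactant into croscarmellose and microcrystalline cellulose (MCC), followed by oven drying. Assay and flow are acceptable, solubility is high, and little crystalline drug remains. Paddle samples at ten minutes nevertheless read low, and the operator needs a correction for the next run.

Try loading the solution onto croscarmellose alone, drying it, and blending in MCC afterward. Drying with MCC can retard or accelerate release relative to dry blending, even when solubility and crystallinity look excellent. For ezetimibe, late addition can about double early release where raising surfactant fails.

This fix is unconfirmed for other drugs, and reports from different labs conflict. Verify it by running the remade batch beside a dry blend and the same formula dried with MCC, using one granule sieve fraction. Adopt the route with the best early dissolution.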